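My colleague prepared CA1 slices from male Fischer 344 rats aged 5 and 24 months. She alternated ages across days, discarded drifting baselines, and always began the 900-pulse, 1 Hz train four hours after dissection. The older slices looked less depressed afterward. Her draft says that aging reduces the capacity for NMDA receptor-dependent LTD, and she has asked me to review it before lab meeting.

Accepting this draft could mean reporting a delay as a lost ability. LTD develops over hours after slicing, more slowly in old tissue, so her careful matching catches the ages at different stages. A large four-hour gap can mostly vanish by six. She should repeat the experiment with trains at 5–7 hours, balanced across ages, and plot LTD against time since dissection, extending later to verify that both groups have leveled off. She should also report her early data separately, because it is unsettled which period better reflects the intact brain.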